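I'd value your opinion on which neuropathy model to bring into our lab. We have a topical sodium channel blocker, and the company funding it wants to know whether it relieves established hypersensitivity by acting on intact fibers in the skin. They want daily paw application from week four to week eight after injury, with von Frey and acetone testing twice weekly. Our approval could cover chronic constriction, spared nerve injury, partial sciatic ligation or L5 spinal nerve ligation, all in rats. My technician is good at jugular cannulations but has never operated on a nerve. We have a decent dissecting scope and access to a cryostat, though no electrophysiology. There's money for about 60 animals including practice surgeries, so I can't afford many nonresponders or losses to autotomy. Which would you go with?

I'd go with spared nerve injury. It is easy to learn, nearly all rats respond, autotomy is uncommon, and mechanical and cold hypersensitivity last well beyond eight weeks.

Ligate and cut the tibial and common peroneal nerves, removing 2 to 4 mm without stretching the sural. Dose and test the lateral paw, where the intact fibers run. L5 ligation is better for separating injured and spared ganglia, but the surgery is much harder. Cut L5 axons can also regrow to the paw by week four, so in that model your drug might be acting on regenerated fibers as well as intact ones.

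Allow eight rats for practice, then 12 each for drug, vehicle, contralateral dosing (to check for systemic action) and sham, leaving four spare. Prevent licking while the drug absorbs, and test at a fixed interval after application. Give the shams drug too, to help distinguish relief from numbness, using pinprick if they sit at von Frey cutoff.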